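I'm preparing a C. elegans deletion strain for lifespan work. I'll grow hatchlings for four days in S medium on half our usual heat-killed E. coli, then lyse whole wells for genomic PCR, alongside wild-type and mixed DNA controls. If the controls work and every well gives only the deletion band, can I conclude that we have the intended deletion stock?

Your plan does thin out a processed diet during growth, and an unnoticed deficiency can make capable animals look defective. With heat-killed bacteria, even a twofold dilution can arrest larvae as dauers, probably because heating destroys nutrients. Live food can stretch about thirtyfold. That is why lifespan cohorts should be reared on a proven ration and restricted as adults, unless a pilot shows that they mature on less.

To mislead you, though, arrest would have to change what you measure. A dauer carries the same alleles as the adult it would have become, and you are lysing whole wells, so you won't be selecting the animals that mature. Your larvae may well arrest, but the band will mean the same thing. Run the PCR as planned, and accept that result as confirming the deletion.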